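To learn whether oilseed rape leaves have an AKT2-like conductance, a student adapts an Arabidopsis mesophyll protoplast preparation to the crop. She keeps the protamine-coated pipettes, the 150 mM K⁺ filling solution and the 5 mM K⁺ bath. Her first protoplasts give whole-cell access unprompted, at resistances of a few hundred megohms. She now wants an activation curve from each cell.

**What is the usual way to hold such a cell, and what is wrong with it?**

One would normally wait near E_K, at −60 to −80 mV, for the seal to improve. Arabidopsis leaf protoplasts that open before a gigaseal often respond with ever larger inward current and are lost. Her cells open the same way and may share that risk.

**What should she try instead?**

She should command 0 mV before contact and allow about ten minutes for the current to diminish and settle. After checking access and input resistance with small steps, she can apply one-second pulses from +120 to −160 mV, with 20–30 seconds at 0 mV between them. AKT2-like channels can stay largely open at this hold, so she should omit ordinary leak subtraction and use the positive pulses to close them.

**How sure can she be that this suits oilseed rape?**

It is only a starting point, drawn from one group's Arabidopsis work without an established mechanism. She should compare drift and survival in pilot cells before choosing anything more negative.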